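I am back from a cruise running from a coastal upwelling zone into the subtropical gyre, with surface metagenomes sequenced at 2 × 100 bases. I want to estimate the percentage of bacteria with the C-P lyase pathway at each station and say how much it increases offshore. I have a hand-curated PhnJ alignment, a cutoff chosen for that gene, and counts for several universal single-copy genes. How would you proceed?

I would measure phnI and phnM alongside phnJ. Where the pathway is uncommon, one subunit can read about ten times too high, probably through mistaken matches, which could flatten or invert your offshore gradient.

Divide each gene's hits per unit length by its mean copy number in carriers, then by your single-copy genes' average hits per unit length. Station by station, require similar values and matching best-hit lineages, recounting without lineages that lack a partner. State an offshore increase only when every subunit shows it. Publish any lingering disagreement, provisionally favoring the lower believable estimates.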